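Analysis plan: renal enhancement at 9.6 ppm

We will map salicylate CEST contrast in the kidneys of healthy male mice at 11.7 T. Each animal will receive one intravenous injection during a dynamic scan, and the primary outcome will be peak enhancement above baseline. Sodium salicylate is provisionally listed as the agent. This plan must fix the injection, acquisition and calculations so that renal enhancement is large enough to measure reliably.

The data arise when a radiofrequency pulse saturates salicylate's hydroxyl proton, which exchanges with water and lowers the water signal. Aspirin has no such signal until it is deacetylated, so injecting salicylate itself would seem to give the earliest and largest effect. In these kidneys, however, intravenous aspirin DL-lysine produces about three times the contrast of equimolar sodium salicylate. Its contrast also rises faster, and both peak at 30–40 minutes. The plan therefore changes the agent.

1. Each mouse will receive 100 µL of 300 mM aspirin DL-lysine intravenously, after baseline images have been collected. This is a high dose, about 240 mg/kg as aspirin, and because its tolerability has not been established, we will monitor every animal for toxicity.

2. We will acquire images at +9.6 and −9.6 ppm for about 70 minutes, applying 3 seconds of 6 µT saturation per image. An unsaturated image, S0, will serve as the reference.

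3. For each pair, we will calculate the asymmetry as [S(−9.6) − S(+9.6)]/S0. Enhancement will be this value minus its pre-injection mean.

4. We will smooth each curve over about 20 images. Since this can conceal brief delays, we will draw no conclusions about small differences in onset.

5. We will extract curves from kidney and muscle. The protocol will count as working if the kidney curve climbs clearly above baseline and peaks in the expected window while muscle stays flat.

The expected gain applies to healthy male mouse kidneys at this dose and field. Any amendment introducing another tissue or dose will first compare equimolar aspirin DL-lysine, sodium salicylate, and salicylate plus DL-lysine under the new conditions, with a few mice per group imaged for at least 60 minutes. For the present work, aspirin DL-lysine replaces sodium salicylate.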